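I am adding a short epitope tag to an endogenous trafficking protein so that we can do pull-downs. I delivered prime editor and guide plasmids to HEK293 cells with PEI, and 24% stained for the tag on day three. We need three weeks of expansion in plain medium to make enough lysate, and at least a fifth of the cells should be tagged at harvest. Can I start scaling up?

Hold off, because your pool will probably slip below that target. The tag is inherited, but tagged cells likely took up the most PEI and DNA, so they die or stall while others divide. Falling one doubling behind would take 24% to about 14%.

1. Stain a pilot flask every three days until the percentage settles, and plan around that value. Evidence for the decline is limited and toxicity is only the likely cause, so your own curve matters.
2. Check whether the tag affects growth. If you can stain live cells, sort positives and negatives and let both recover. Mix positives 1:1 with negatives and, separately, with parental cells, then follow them for twelve days. Steady mixtures beside a falling pilot implicate delivery.
3. Try a low-toxicity reagent and judge it by late yield. Expect some loss to remain.
4. If you still fall short, integrate editor and guide with piggyBac, link puromycin resistance to the editor through P2A, and select continuously. Replace the usual CMV promoter with CAG, since an integrated CMV editor can do worse than transient delivery. Should tagging stay low after a week of selection, check editor expression before changing guides.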